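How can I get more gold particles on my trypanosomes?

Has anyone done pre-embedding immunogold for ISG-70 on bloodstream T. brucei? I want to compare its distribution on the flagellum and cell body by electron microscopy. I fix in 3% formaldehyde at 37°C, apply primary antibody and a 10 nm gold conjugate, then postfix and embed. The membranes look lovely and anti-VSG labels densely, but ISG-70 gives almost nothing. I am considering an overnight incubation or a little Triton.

The step to alter is your first fixation. When warm cells meet formaldehyde, neighbouring VSG molecules are thought to become tethered together over shorter proteins such as ISG-70. Longer incubation is unlikely to overcome that. Triton would damage your membranes and leave the protein mesh standing. Dense anti-VSG gold only shows that the top of the coat is reachable.

Start by cooling the live cells, since cold fixative poured onto warm cells still meets a warm coat. Have PBS (pH 7.5) with 40 mM sucrose and 10 mM glucose waiting on ice, and tip five volumes into the culture. Pellet at 4°C, wash once more, and gently resuspend in that buffer. Bring to 3% paraformaldehyde with an equal volume of ice-cold 6% stock, and give it 10 minutes at 0°C. Wash twice, block for an hour with 5% BSA and 0.1 M methylamine, then label and postfix.

This advice comes from fluorescence imaging, and gold conjugates are bulkier. Check an aliquot with a fluorescent secondary before embedding. If that works but gold fails, try a smaller conjugate.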